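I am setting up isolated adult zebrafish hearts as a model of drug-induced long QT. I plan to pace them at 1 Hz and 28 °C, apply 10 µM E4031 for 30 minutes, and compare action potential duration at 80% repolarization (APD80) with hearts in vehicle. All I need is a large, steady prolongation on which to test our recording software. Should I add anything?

No, your design is enough. Extra tests become necessary when a prolongation is used to identify IKs. In particular, 10 µM JNJ303 lengthens zebrafish action potentials while barely blocking expressed zebrafish Kv7.1/KCNE1, so it cannot support that claim. You only need the prolongation itself, and E4031 gives a large, stable one in these hearts.

Record a baseline, apply the drug for 30 minutes and confirm that APD80 has levelled off. Compare the percentage change with vehicle hearts at the same time, and use the preparation as planned.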